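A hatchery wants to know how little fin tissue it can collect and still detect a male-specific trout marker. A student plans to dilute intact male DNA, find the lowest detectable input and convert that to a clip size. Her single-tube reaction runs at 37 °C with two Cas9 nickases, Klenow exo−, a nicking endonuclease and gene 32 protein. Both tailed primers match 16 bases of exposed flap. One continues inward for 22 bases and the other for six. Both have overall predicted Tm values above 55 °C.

Question 1. Would her dilution series give a sound minimum clip size?

It would probably demand far too much tissue. Cas9 appears to remain in place and block Klenow, so each initial copy lacks the opposite flap sequence. One primer must bind that copy through just six bases, with gene 32 protein weakening the duplex. Exponential amplification needs both primers, and their overall Tm values conceal this failure.

Question 2. What should she change before diluting anything?

She should calculate a nearest-neighbor Tm for each 3′ overhang, excluding the tail and flap-binding bases, and extend it until it exceeds 50 °C. This usually takes 15–25 bases, so even the 22-base overhang needs checking if it is AT-rich. The flap segments can stay unchanged. Because the cutoff is empirical, trying several lengths is a useful confirmation.

Question 3. How should she then choose the clip size?

She should run replicate dilutions with the revised primers, alongside female DNA and no-Cas9 controls. An internal probe prevents primer dimers from counting as detections. Dividing the lowest reliably detected input by the DNA delivered to one reaction per milligram of fin gives the minimum mass, to which she adds a margin.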